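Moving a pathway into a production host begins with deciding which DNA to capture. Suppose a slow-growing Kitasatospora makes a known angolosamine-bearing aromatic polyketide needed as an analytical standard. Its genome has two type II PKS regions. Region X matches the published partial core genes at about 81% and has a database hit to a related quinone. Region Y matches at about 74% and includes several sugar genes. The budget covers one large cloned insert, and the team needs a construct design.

The design depends on identifying the producer, and the scores cannot do that. Moderate core similarity records descent more than product structure, so the right region can trail on every gene and lack the hit to a related compound. Capturing X, even with Y's sugar genes added, could spend the budget on the wrong backbone.

1. Locate the decorating genes. Search the whole genome by tblastn with characterized angolosamine enzymes, such as those of the medermycin pathway. Look for a complete, grouped set with a glycosyltransferase nearby.

2. Make the provisional assignment, which is the decision that matters most. If Y holds that set plus a ketosynthase, chain length factor and acyl carrier protein, plan around Y as the source of the whole molecule. Involve X only if a function is missing or experiments require it. If both regions are equally equipped, treat the origin as unresolved.

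3. Compare transcripts or proteins from both regions in producing and nonproducing cultures. If expression is silent, overexpress a SARP family activator in several media, alongside an empty-vector control.

4. Before paying for capture, inactivate the ketosynthase of the region that tracks production. Require loss of the compound and its recovery on complementation.

5. Capture that entire region and express it in the host with and without the activator. A correct cluster may yield nothing until activated, so a blank extract does not show that the other region is needed.

Throughout, monitor mycothiol-derived N-acetylcysteine adducts at the parent mass plus 163.03 Da, or plus 161.01 Da after oxidation. The genes forming them can lie elsewhere and should not influence the choice of insert.

Choosing by gene location rests on little evidence, and laboratories have had uneven success with it. Use step 4 to check it in the strain at hand.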